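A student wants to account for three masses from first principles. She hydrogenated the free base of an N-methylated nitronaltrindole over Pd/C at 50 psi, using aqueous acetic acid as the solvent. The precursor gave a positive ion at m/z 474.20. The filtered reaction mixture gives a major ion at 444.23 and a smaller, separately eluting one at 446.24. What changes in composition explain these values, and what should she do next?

The usual approach counts only oxygen lost and hydrogen gained, which falls short if the medium can contribute other atoms. With phenolic morphinans in HCl buffer, limited evidence indicates that chlorine can replace a hydrogen, probably on the phenol ring. That would add 34.969 − 1.008 = 33.961 Da. Here the free base was dissolved in aqueous acetic acid, so no chlorine source exists and the usual accounting is sufficient.

Reducing a nitro group to an amine removes two oxygens and adds two hydrogens. The change is 2(1.008) − 2(15.995) = −29.974 Da. Applied to 474.20, this gives 444.23, so the major product matches the desired amine.

Reductively opening a ring adds two more hydrogens, or 2.016 Da. This accounts for 446.24 within rounding. A natural isotope peak would coelute with the amine, so the separate retention time indicates a distinct, over-reduced compound. Ether bridge opening is plausible, although mass alone cannot establish the site.

She should purify the amine, keep the same solvent and stop future runs as soon as nitro reduction is complete.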